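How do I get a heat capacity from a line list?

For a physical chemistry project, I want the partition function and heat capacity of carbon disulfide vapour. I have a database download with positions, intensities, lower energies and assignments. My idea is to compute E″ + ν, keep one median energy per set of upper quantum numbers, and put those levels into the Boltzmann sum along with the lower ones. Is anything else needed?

Besides checking level coverage, verify the branches first. Otherwise sound lines can have wrong P/Q/R letters, corrupting your groups and their 2J + 1 weights. Medians fail when such lines dominate a group.

Match your download to its parent list using exact lower state, wavenumber within 0.005 cm⁻¹ and identically normalised intensity within twofold, disregarding upper labels. Where branches differ, choose the allowed upper J and parity whose trusted energy equals E″ + ν. Relabel, then group. This problem is documented for only one isotopologue of another molecule, so if you find negligible disagreement, keep your labels.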